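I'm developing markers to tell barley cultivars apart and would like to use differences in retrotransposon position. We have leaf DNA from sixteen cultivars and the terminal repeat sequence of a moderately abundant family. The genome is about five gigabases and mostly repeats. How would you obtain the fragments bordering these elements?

Barley's abundant priming sites make adapter ligation seem necessary, but counting sites exaggerates background. Unwanted products require two inefficient degenerate primings, while borders require one, which probably explains why borders prevail.

Put one tail on both an outward repeat primer and a walker carrying ten degenerate bases before a terminal six-base palindrome. After 20 cycles annealing at 72°C, permit only two at 60°C. This count matters most. Dilute 25-fold and reamplify using the tail.

Expect crisp bands to be genuine borders. Barley is unvalidated, so include single-primer controls and sequence several clones.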